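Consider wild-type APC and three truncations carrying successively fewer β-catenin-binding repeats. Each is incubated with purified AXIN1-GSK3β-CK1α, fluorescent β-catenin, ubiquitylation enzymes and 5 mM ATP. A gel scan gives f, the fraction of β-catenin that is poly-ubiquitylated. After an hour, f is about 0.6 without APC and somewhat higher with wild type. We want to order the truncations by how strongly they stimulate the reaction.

Let b be the fraction converted without APC. Because f cannot exceed 1, stimulation f/b cannot exceed 1/b, here about 1.7. The variants must therefore crowd together unless b falls. APC accelerates phosphorylation, and partial GSK3 inhibition lowers b proportionally more than it lowers APC-assisted conversion, widening wild-type stimulation to roughly sixfold. Hence, add the same CHIR-99021 dose to every tube, including the reference. Start near 5 µM for 30 minutes, and confirm this provisional optimum by titration. Then rank by [f(variant) − b]/[f(wild type) − b].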